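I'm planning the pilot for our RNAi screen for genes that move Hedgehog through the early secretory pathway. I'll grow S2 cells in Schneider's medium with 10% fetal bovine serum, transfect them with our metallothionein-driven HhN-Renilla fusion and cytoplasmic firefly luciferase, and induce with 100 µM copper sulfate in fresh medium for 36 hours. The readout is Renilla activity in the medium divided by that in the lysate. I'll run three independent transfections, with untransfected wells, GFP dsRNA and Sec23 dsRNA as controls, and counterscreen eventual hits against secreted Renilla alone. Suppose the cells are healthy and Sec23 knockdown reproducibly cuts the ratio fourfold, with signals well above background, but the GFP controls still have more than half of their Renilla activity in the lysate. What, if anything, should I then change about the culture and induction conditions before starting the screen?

Having more than half of the Renilla activity in the lysate does not by itself mean that secretion is poor. With copper present throughout, the cells keep making fusion protein, so some will always be folding or travelling through the ER and Golgi. HhN lacks the cholesterol anchor, but it can still be palmitoylated and bind heparan sulfate at the cell surface, where it will be counted as lysate despite having been secreted.

You are also comparing light output in two different liquids. Secreted enzyme may lose activity during its hours in the medium, and serum, medium colour or copper could dim its signal, making the retained share look larger. Much of your 100 µM copper should be bound by amino acids and serum proteins, though, and a constant proportional loss cancels when you compare each knockdown with the GFP control.

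What would worry me is signal in the medium that had bypassed secretion, because that would hide real hits. Serum can make coelenterazine glow without luciferase, but your signals are well above the untransfected wells. Dying cells can spill the fusion, but yours are healthy, and leakage should not fall when you remove a COPII coat protein. Weaker induction is also an unlikely explanation for the Sec23 result, since it should lower both fractions roughly together. A reproducible fourfold drop suggests that most of the medium signal depends on ER export, which is the process you want to screen.

You could try to push more into the medium with heparin, less serum or a longer induction, but none has a clear benefit here. Less serum could stress the cells, heparin would mainly alter surface binding, and a longer collection could allow slowed cargo to catch up. Your counterscreen will already help separate general secretion or Renilla effects from those particular to Hedgehog.

If the pilot comes out as you describe, I would change nothing about the culture or induction and start the screen. I am quite confident that the lysate share is no obstacle to finding genes with a substantial effect on early transport.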